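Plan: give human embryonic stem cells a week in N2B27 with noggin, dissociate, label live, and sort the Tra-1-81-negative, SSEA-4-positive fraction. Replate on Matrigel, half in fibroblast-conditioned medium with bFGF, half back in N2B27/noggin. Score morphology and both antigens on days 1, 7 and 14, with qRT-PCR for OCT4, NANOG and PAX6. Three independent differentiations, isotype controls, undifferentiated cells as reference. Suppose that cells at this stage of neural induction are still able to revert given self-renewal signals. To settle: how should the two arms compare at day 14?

Tra-1-81 disappears before SSEA-4, so the sort captures early differentiating cells, whose fate then depends on the medium. Could dissociation and sorting mask reversion? They will reduce attachment, but both arms share that handling, stem cells routinely regrow after sorting, and two weeks allows survivors to expand. Expect sparse wells on day 1 without losing the comparison.

By day 14, the conditioned medium/bFGF arm should contain compact stem cell colonies that have regained Tra-1-81 and kept SSEA-4, with OCT4 and NANOG approaching the undifferentiated reference and little PAX6. The noggin arm should look neuroepithelial, remain Tra-1-81-negative and lose SSEA-4, with low OCT4 and NANOG and high PAX6.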